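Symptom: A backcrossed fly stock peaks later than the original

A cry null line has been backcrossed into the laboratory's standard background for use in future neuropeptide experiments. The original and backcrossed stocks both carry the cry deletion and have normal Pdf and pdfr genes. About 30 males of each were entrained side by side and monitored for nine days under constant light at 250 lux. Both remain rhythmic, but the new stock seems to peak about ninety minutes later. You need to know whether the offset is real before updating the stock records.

Assessment: Check the genotypes first. When flies lack CRY together with PDF or its receptor, their phase in constant light depends on brightness, and an apparent delay can vanish or reverse under stronger lamps. Those flies must be compared at several intensities. Here, PDF signaling is intact in both stocks. The peak of a plain cry mutant changes little from roughly 30 to 1,000 lux, so the usual comparison at your existing setting is appropriate.

Procedure:

1. Confirm that the stocks shared the same age range, food, temperature and entrainment schedule. Remove records from flies that died, and note the lamp type and the light level at the tubes.
2. Fit a cosine to each fly's activity on the second day of constant light. Express the peak in hours after projected lights-on.
3. Score rhythmicity and period over days three to nine. A slightly longer period makes a stock peak later each day, so check whether the gap widens across the actograms.
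4. Find the circular mean peak of each stock. Subtract the original from the backcrossed value and apply ((difference + 12) mod 24) − 12. A positive answer means that the new stock is later.
5. Resample flies with replacement within each stock, recalculating the difference each time, to obtain a 95% confidence interval.
6. Repeat the recording at 250 lux with both stocks present. Compare them within each run, because variation between runs can exceed the offset you are testing.

Resolution: If the offset repeats and its interval excludes zero, record that the backcrossed stock peaks later under these conditions, along with any period difference. Otherwise, record that no consistent offset was detected. In either case, use controls with a matching genetic background in the coming experiments.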